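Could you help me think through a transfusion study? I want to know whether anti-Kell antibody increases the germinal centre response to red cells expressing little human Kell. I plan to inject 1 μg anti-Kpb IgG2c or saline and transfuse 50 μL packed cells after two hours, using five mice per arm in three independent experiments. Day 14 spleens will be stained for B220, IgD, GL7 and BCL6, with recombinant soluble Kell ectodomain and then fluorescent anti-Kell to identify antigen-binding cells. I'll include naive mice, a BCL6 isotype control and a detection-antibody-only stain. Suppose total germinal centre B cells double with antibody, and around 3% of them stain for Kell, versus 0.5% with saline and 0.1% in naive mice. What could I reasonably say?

I'll start with the amounts. One microgram of IgG is roughly 4 × 10¹² molecules, against about 5 × 10⁸ red cells, or 8,000 per cell. That should coat sparse Kell well, and two hours allows ample distribution.

Could leftover antibody make irrelevant B cells capture the probe? It starts at roughly 3 nM in blood and falls over two weeks, while B-cell FcγRIIb binds monomeric IgG with roughly micromolar affinity or weaker. Little should survive washing. Acquired complexes containing Kell should largely show up in the detection-only stain.

I also wonder whether soluble Kell dissociates from weak receptors during washing. Some surely will, so I'd treat the frequencies as lower bounds. But day 14 allows affinity maturation, and 3% against 0.1% shows a usable signal. To erase the difference, detection would have to be six times better with antibody, and even that would leave the doubling of total germinal centre cells.

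With a clean detection-only control, I'd conclude that anti-Kpb enhances the splenic germinal centre response, including its Kell-binding component. Twice the cells at six times the frequency gives roughly twelve times as many detectable Kell-binding germinal centre B cells. I wouldn't assume that the unstained remainder is all nonspecific.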